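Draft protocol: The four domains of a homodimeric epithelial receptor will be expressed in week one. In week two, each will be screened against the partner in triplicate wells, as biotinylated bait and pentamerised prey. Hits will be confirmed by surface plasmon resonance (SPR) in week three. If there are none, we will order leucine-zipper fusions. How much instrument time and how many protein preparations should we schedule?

Comments: Your timetable lets a single format decide the fate of pieces taken from a two-chain protein. Such pieces may behave differently from one format to another, and anything wrongly dropped early is never measured again. Here an empty plate would cancel week three and start a round of cloning that you may not need.

A lone domain can miss in both plate orientations and still match the ectodomain's affinity by SPR. Perhaps dense capture restores lost pairing, or perhaps avoiding washes matters. The frequency is unknown, so budget by constructs instead of hits:

1. Reserve SPR time for all four domains and the intact ectodomain, with at least two independent preparations.
2. Capture molar equivalents of about 150 response units of tag-only reference.
3. Gel-filter monomeric partner immediately beforehand, and inject duplicates across 0.1 to 10 times the intact KD.
4. Leave a session for retesting negatives at higher density, with a matched reference.
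5. Order zipper fusions only if SPR is also negative throughout, after checking folding and oligomeric state.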